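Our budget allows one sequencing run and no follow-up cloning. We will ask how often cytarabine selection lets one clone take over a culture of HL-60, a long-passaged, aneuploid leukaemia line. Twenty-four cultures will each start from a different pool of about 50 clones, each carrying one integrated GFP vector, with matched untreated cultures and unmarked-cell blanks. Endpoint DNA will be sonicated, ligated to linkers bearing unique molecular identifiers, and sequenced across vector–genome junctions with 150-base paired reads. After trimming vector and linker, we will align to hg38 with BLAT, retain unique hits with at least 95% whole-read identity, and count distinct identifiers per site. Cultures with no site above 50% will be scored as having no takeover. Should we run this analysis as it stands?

Your score depends on each clone's share of counted junctions reflecting its share of cells. PCR could distort that, but the identifiers remove duplicate counts, and sonication avoids dependence on nearby restriction sites. The blanks reveal background junctions, while untreated cultures show takeover without the drug. GFP silencing does not matter because you are reading DNA.

Aneuploidy could change the copy number of a marked chromosome. A doubling would make a clone at 40% read as about 57%, so borderline calls are soft, but it would not conceal a near-complete sweep.

The alignment filter, however, also decides which clones exist in your results. About half the genome is repetitive, and although paired reads resolve many repeats, an insertion in a young repeat or segmental duplication may have no unique hit. Trimming shortens the usable sequence, and a flank that is rearranged in HL-60 or absent from hg38 can fail the whole-read identity rule. With one vector per clone, there is no second junction site elsewhere to rescue it.

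Suppose such a clone reaches 90%. Its reads are discarded, the remaining 10% are rescaled to 100%, and you probably score no takeover. Alternatively, a minor survivor could appear to be the winner. Even if only one site in twenty failed, you would expect two or three invisible clones per pool. Each pool has different sites, and neither blanks nor untreated cultures would restore the missing counts.

Fortunately, you only need to tell clones apart, and a junction sequence can usually do that without a genomic address. This needs no cloning or further sequencing.

So I would change the analysis before running it. Group reads by the sequence immediately flanking the vector, allowing for sequencing errors and excluding vector-only reads and blank-associated artefacts. Count distinct identifiers per group, apply the 50% threshold using all valid junctions as the denominator, and use BLAT only for annotation. If a dominant group is too repetitive to distinguish one clone from several, score that culture as unresolved.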